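Glance at a urine metabolite that quadruples after exercise, and you might say the body made more. But the value has been divided by osmolality, a measure of how concentrated the urine is. If drinking cuts osmolality to a quarter while the metabolite's signal stays put, there's your entire rise.

Now take bacteria. We express a promoter's strength relative to a standard promoter. Yet the regulator LuxR, with its inducer, can repress that standard, by a route nobody knows. Treat both cultures alike and your promoter seems stronger. In each case, the news came from underneath the fraction bar.

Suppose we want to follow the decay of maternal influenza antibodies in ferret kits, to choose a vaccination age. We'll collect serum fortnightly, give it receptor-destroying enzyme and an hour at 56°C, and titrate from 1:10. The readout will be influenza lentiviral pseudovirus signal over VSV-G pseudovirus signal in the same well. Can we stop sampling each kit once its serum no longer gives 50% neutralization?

Before setting a stopping rule, ask what else that serum touches. VSV-G is our osmolality, our standard promoter, and serum could push it down just as water and inducer push those. Imagine a kit whose serum leaves 30% of the target infectious, and half of the standard. We calculate 60%, declare its antibodies gone, and vaccinate too early.

No analogy could tell you that this envelope is vulnerable. You have to know that ferret sera can neutralize VSV-G nonspecifically, and that heat and enzyme don't reliably prevent it. The evidence is slight, and we don't know why it happens or whether kits differ from adults.

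So begin with the RdPro envelope, which ferret sera reportedly leave alone. Try it with several antibody-positive and antibody-negative sera, covering your ages and dilutions, especially 1:10. Its own signal should stay near the no-serum value without a trend. Fix your stopping rule only after seeing that.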